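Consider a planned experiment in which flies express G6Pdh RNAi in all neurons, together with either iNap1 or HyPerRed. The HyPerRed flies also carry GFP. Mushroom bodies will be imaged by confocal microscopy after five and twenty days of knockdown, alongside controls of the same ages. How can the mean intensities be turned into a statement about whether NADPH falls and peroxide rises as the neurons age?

Most people would divide knockdown intensity by control intensity at each age. To see what this assumes, write the measured signal as

F = B + A × f(x),

where B is background, A is the amount of working sensor, and f(x) is its brightness at analyte level x. With k for knockdown and c for control,

(Fk − B)/(Fc − B) = (Ak/Ac) × f(xk)/f(xc).

The quotient reflects redox state alone only if Ak equals Ac. Yet both sensors appear, on anecdotal evidence, to go dark in older knockdown neurons while controls fade less. As Ak approaches zero, F approaches B whatever x is, and high peroxide can read as low. Dividing by GFP cannot recover x once F no longer depends on it.

The procedure follows from these terms.

1. Measure B. Before committing the cohort, image a few sensorless, control and knockdown brains at twenty days with identical settings.

2. Distinguish A from f. Oxidation should decrease f for iNap1 at 405 nm excitation and increase it for HyPerRed. If both signals drop, suspect A.

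3. Force x to change, because F will follow only if working sensor remains. Use 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM H2O2 then 10 mM pyruvate for HyPerRed. This succeeds in digitonin-permeabilized larval eye discs and is the first thing to try in adult brains. Test both genotypes at both ages.

4. Obtain a measurement that contains no A. Reserve flies for fixation, and divide 4-hydroxynonenal staining (antibody 1:100) by N-cadherin staining (1:10) in the calyx. This measure of lipid oxidation rises at twenty days with neuronal G6Pdh knockdown.

If F exceeds B and responds in every group, proceed with both imaging ages. If the older brains fail, report them as unmeasurable, take the sensor comparison from day five, and measure day-twenty damage with the stain.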